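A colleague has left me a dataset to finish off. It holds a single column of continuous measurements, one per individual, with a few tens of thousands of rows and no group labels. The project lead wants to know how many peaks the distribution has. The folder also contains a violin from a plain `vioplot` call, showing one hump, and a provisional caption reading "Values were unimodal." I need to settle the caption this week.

What does that hump actually tell me? Only that one peak remained after smoothing. This function's defaults can blend equal groups around two and a half within-group SDs apart, and having lots of rows doesn't protect me. Nor can I reason from a standard bandwidth formula, because implementations vary.

I need evidence that doesn't depend on that smoothing, so `diptest::dip.test(x)` comes first, once I've checked for heavy rounding. If p is small, the caption goes.

I also want a better picture. I'll put `DataVisualizations::MDplot` beside a histogram with narrow bins, remembering that its Pareto estimate can exaggerate small bumps. A Gaussian built from the median and IQR/1.349 will help me spot shoulders, though those would only be suggestive.

And if it all comes up empty? Then I must know what I could have missed. I'll match my sample size in simulations of one group and of two groups 2 to 3 SDs apart, running about 100 tests per setting. The caption would become "no evidence of multimodality", followed by the test, plotting function and detectable separation.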